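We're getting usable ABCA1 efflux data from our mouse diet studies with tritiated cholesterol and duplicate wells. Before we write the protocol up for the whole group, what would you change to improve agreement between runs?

The most useful change is to put the same reference serum on every plate and express total efflux relative to it, since day-to-day variation largely comes from the cells. Freeze a large mouse pool in single-use aliquots at -80 °C, plus a second pool as an independent check on the normalisation.

I would also write in the following:

- Fix the seeding density, passage window and FBS lot, because all can affect the ABCA1 response.
- Specify labelling and induction, for example 1 to 2 µCi/mL for 24 hours, then 0.3 mM CPT-cAMP for 16 to 18 hours, with four hours of efflux.
- Titrate the serum once and choose a concentration below saturation, often 1 to 2%.
- Standardise fasting, bleeding and apoB depletion. Check that supernatants are clear, as lipaemic sera from fat-fed mice can precipitate poorly.
- Spin or filter the medium to remove floating cells, then divide medium counts by medium plus cell counts.
- Include medium blanks and apoA-I at 10 µg/mL, with and without cAMP, to catch weak induction.
- Balance diet groups on every plate.

For total efflux, keep duplicates if they usually agree within about 10%. For ABCA1, run at least triplicates with and without cAMP. In J774 cells with apoB-depleted mouse serum, the difference may be only about a tenth of the total, so that much scatter could swamp it. Check its size in your own runs, and report it in percentage points alongside both totals.

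Before circulating the protocol, have a colleague run six sera on three days from the text alone. That exposes unwritten steps and gives you provisional acceptance limits.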